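PCR screening is supposed to find the flies in which a departing transposon has damaged a gene. I read that a line can give a normal-sized product and still lack detectable protein, possibly owing to a small lesion farther away. Sorting by size would bin that mutant.

Prion blots also rely on a hallmark: the disease protein survives digestion but becomes smaller. Dried on steel, it can survive at its original size, perhaps because attachment shields it. In each case I'd miss the real thing by making its usual signature compulsory.

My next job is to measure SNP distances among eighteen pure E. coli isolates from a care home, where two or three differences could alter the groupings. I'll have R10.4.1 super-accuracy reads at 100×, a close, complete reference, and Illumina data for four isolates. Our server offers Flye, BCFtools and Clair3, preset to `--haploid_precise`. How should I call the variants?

The preset makes a homozygous label compulsory, so that is my equivalent of the altered band. Clair3 gives some well-supported SNPs a heterozygous label, cause unknown, and they vanish. If all carriers lost one, I'd group isolates too tightly, however carefully I recounted the surviving sites.

With prions, proper controls let one waive the hallmark, but simply waiving mine would gain more false SNPs than real ones. I'll map the reads, call with both Clair3 and BCFtools, and filter separately, starting near 0.8 allele frequency. I'll recount all pooled sites in all eighteen, assigning N without a clear majority on both strands, and keep uniquely mapped repeats of normal depth. I'll test mapping and assembly calls against the four Illumina datasets, and revisit borderline clusters with polished assemblies.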